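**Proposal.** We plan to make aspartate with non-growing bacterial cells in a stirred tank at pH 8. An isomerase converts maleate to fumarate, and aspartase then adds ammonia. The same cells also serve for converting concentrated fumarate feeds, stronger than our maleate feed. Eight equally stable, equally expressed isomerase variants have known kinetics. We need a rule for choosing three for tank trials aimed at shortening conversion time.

**Review.** Accelerating the first of two linked reactions can backfire if the material between them does harm as it builds up. That is probably why, in acid-to-aldehyde-to-alcohol pathways, a slow reductase that looks ordinary in flasks can win in a fermenter, and should be shortlisted.

The argument depends on a damaging intermediate, and you have none. Fumarate is a normal feedstock for these cells, at concentrations above anything your maleate could yield. Even instantaneous isomerization would merely hand aspartase its usual substrate.

Select for speed. Calculate each variant's rate over the maleate concentrations expected during a batch, take the three fastest, and compare their conversion times with wild type.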